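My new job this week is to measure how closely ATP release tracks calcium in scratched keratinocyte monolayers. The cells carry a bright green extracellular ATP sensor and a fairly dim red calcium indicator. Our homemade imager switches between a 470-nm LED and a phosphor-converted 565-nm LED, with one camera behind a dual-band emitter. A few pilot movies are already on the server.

Bright green beside dim red makes me worry about the calcium frames first. That kind of 565-nm LED also produces light near 425 nm, and our bandpass might transmit it. The ATP sensor would fluoresce straight through the emitter, flattening calcium ΔF/F and perhaps making the waves look alike. Subtracting red from green wouldn't repair that.

I'll check the filter's violet blocking, add a 450-nm longpass to that lamp, and compare a dish expressing only the ATP sensor before and after. I have no reliable figure for the leak, so this comparison decides it. Any loss beyond the longpass's usual attenuation means replacing the pilots.

After that I can measure how much blue light excites the red indicator. Purified red protein, minus buffer, gives me C as the slope of F470 versus F565 at our powers and exposures. The correction would be F470 − C × F565, applied before ΔF/F. With green this bright, it may contribute little except noise, in which case I'll skip it. The longpass stays in either way.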